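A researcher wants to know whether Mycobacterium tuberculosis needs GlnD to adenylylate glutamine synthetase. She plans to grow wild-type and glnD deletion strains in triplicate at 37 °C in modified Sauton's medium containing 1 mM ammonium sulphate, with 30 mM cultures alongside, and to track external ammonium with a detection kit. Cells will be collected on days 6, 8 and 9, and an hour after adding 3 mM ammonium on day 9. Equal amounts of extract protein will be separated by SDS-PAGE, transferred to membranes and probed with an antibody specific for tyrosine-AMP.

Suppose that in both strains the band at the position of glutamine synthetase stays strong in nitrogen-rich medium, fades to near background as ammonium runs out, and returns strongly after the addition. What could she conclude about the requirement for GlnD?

Let's start with what the band measures, which is the amount of tyrosine-linked AMP at the size of glutamine synthetase. That depends on both the amount of enzyme and the fraction modified, so could we just be watching the protein disappear and return? It would have to be largely lost during nitrogen starvation, when cells generally maintain or increase it, and then be rebuilt within an hour in an organism that doubles roughly daily. That is implausible, and even newly made enzyme would need adenylylating to give a signal. A glutamine synthetase blot would help us quantify the modified fraction, but we don't need it to see that modification occurs.

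Could we be looking at another adenylylated protein? GlnK, the PII protein that GlnD modifies, runs at roughly 12 kDa, far from glutamine synthetase at roughly 54 kDa. An unrelated protein would have to comigrate, dominate the signal and follow nitrogen supply just as this abundant enzyme should, which is unlikely.

The ammonium addition is especially useful. Because the signal fades and then returns in the deletion strain, we see fresh modification occurring without GlnD.

She can therefore conclude that GlnD is not required for glutamine synthetase adenylylation, or for its response to nitrogen availability, under these conditions. This fits with GlnE, the adenylyltransferase, being regulated without the GlnD input familiar from E. coli. We would leave open smaller effects on rate or extent, which these sampling times could miss.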